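Swapping a cleavage site is meant to put an enzyme under a new protease's control. When the new site replaces trypsinogen's acidic leading segment, however, yield and activity both drop, possibly because that segment also assists folding or exposes the site. A good design can thus be abandoned because one replacement had two consequences.

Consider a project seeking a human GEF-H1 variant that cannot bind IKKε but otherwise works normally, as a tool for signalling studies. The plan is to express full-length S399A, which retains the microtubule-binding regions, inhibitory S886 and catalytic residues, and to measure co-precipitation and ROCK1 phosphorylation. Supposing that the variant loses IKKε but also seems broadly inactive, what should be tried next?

Like the segment swap, this substitution is expected to change one property, and its poor performance suggests a second. One might wrongly decide that the protein is misfolded, or that an essential IKKε contact controls all its activity. In fact, S399A raises phosphorylation at distant S886, the modification that holds GEF-H1 inactive, and loses binding as a result. The protease is repaired by putting a segment back, whereas here the test is to disable a switch.

Compare wild type, S399A, S886A and S399A/S886A, measuring IKKε and phospho-S886 relative to precipitated bait. Read the double against S886A. Expect binding to return, which disqualifies S399A as a simple contact mutant. Assay signalling separately, because the double still induces little ROCK1 phosphorylation. Then screen other candidates on both backgrounds, seeking a folded variant that binds on neither and has normal S886 phosphorylation.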